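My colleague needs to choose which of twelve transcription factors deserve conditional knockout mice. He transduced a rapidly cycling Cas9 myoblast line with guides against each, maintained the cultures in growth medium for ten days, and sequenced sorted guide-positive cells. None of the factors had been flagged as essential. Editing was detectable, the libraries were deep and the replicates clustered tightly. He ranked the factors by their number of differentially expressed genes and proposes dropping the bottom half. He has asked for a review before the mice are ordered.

The ranking cannot yet justify dropping any factor, because it depends entirely on day 10. In cycling edited cells, a widespread response on days 3–5 may be undetectable from around day 7. A factor could rank last because its null cells were displaced or had compensated, and such a factor might be well worth a mouse.

His quality checks do not address this. Sorted cells can retain functional alleles, fitness screens can overlook growth effects, and precise sequencing only describes the day of collection. He should label the low scorers "inconclusive, earlier response not tested" and proceed as follows.

1. Transduce again and collect on days 2, 3, 4, 5 and 7, with controls of the same age. Fading is thinly documented and inconsistent across labs, so this also establishes whether it affects his myoblasts.
2. Record the guide-positive percentage at each collection, normalised to a parallel culture with no Cas9. Assay frameshifts and, where possible, protein.
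3. For each factor, use the first reproducible response that precedes cell loss. If he can afford only one collection, it should be day 4, moving to day 2 for any factor found to be essential. This change matters most.
4. Allow for dilution. An r-fold change confined to a null fraction f appears as roughly 1 − f + fr, so unequal editing alone can reorder his list. A suitable design has three separate guides per factor, eight replicates of a few hundred sorted cells, and non-targeting plus safe-locus cutting controls. Count genes with FDR under 0.1 and absolute log2 fold change over 0.2.
5. Require correlated fold changes across guides, neighbouring days and an independent transduction, and then rank again.

A signature that declines together with frameshifts points to selection, whereas one that declines despite continued protein loss points to compensation. The existing data remain useful for describing the adapted cultures, and even the early lists may include indirect targets. The mouse order should wait for the new ranking.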